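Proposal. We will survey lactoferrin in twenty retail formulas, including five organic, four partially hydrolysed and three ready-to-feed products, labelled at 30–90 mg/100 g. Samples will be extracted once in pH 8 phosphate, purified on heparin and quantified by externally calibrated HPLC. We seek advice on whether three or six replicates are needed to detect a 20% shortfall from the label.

Review. One preparation is to serve many compositions, with standards that never undergo it. Losses that depend on composition recur in every replicate, so averaging cannot remove them.

Although plain phosphate is often adequate, laboratories disagree about partially hydrolysed formula, for reasons still untested. Recovery can be as poor as about half, which would make an honest label fail your threshold however many replicates you ran.

Budget first for spike recovery in every product, starting with two warm extractions. For those under 90%, specify pH 6.0 phosphate with 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% Tween 20, and consider two or three extractions at these contents. Recheck recovery, because this buffer has only one laboratory's support, and then set replication from the scatter of the validated method.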